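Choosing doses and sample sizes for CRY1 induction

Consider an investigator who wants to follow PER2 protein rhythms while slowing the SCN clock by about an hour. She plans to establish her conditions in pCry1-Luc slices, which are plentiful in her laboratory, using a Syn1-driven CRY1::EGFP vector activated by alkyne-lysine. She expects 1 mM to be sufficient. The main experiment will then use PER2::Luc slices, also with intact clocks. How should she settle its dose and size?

Both should come from measurements in PER2::Luc. The 1 mM dose that adds about an hour in pCry1-Luc leaves PER2::Luc period unchanged. Even 10 mM adds only a little over an hour there, against about two in pCry1-Luc. Reversible lengthening occurs in both lines, but transferring the numbers would give her an ineffective dose or too few slices.

The appropriate preparation is a parallel pilot of the two lines, sharing one virus batch and covering vehicle, 1 mM and 10 mM. Spare pCry1-Luc slices cover losses to damping at the top dose. Each slice supplies a period change and an EGFP reading, taken at a standard time because the signal keeps rising for days.

A difference that survives matching for EGFP requires a separate calibration for each line. One that disappears only after matching calls for dosing by expression. Agreement at equal doses, if measured precisely enough, requires no correction. She should provisionally budget for 10 mM and calculate her final sample size from the PER2::Luc arm.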